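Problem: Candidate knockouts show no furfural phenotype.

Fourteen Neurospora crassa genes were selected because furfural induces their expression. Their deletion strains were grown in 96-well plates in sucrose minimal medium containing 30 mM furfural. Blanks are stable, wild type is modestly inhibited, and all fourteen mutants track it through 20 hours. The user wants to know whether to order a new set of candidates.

Possible cause: The genes may be unnecessary, but this assay cannot establish that. Some deletions are clearly sensitive on solid medium despite ordinary optical density curves. A moderate dose can also conceal a defect.

Remedy: Spot equal numbers of conidia from all fourteen strains and wild type onto sucrose agar with 0, 30 and 60 mM furfural, using three independent preparations. Do not throw out apparently blank plates, as recovery at the top dose can take close to two days. Log when growth begins, then measure the advancing edge over several days.

Express each treated extension rate as a fraction of that strain's untreated rate, and divide by the same fraction for wild type. A result below one by more than wild-type replicates vary marks a candidate.

Repeat the wells with 60 mM included, keeping lag, endpoint inhibition and four- and six-hour germination counts as distinct scores. Complement reproducible hits wherever they appeared. Replace only candidates that are negative throughout.

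Limit: This behavior is known from very few deletions, so your plates may simply confirm the original result.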